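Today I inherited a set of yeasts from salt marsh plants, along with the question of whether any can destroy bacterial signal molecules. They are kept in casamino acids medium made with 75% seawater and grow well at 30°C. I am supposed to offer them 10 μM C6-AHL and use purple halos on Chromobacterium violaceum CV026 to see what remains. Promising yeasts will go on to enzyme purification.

The usual approach is to add AHL to the growing culture, but this seawater medium can abolish the halo with nothing living in it. Every yeast could look promising, and I might try to purify an enzyme that does not exist.

I will therefore use the medium just to raise cells. From 0.5 mL of each culture I will collect a pellet, rinse it with phosphate-buffered saline (PBS), and take it up in 0.5 mL of PBS plus 10 μM C6-AHL. These suspensions get up to 24 hours of shaking at 30°C before their supernatants go into the indicator wells. AHL incubated in yeast-free PBS must give a strong halo, both beforehand and in each run, and the final pH must be below 7.5.

Yeast cells might simply bind the signal, so I will retest hits after 15 minutes at 100°C. Continued loss would point to adsorption or heat-stable activity. Mass spectrometry should confirm depletion before purification starts. I cannot rule out the negatives, since previously secreted enzymes leave with the medium.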